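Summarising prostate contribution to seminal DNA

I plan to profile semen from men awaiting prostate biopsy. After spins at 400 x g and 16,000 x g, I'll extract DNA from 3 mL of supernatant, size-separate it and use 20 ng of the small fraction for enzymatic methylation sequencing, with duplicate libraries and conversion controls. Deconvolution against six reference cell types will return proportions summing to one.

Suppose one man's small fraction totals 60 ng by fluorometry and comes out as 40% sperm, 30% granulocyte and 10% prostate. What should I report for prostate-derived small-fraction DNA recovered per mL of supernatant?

The calculation needs the prostate proportion, the mass of the fraction it describes and the starting volume. The 20 ng library input is a representative sample, so its composition applies to the full 60 ng.

Because proportions sum to one, abundant granulocyte DNA can make the sperm or prostate percentage look low even when the amount is normal. That matters when comparing percentages, but multiplying by the measured mass removes the effect. An extra 60 ng of granulocyte DNA would halve the prostate share to 5% and double the total to 120 ng, leaving 6 ng either way.

Extraction and size separation also lose some DNA. These losses would matter for a claim about the original concentration in semen, but the requested quantity is DNA recovered, so no correction is needed.

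The result is 60 ng × 0.10 ÷ 3 mL. Report an estimated 2 ng of prostate-derived small-fraction DNA recovered per mL of supernatant, alongside the 10% prostate share from the six-reference deconvolution and the total small-fraction recovery of 20 ng/mL.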